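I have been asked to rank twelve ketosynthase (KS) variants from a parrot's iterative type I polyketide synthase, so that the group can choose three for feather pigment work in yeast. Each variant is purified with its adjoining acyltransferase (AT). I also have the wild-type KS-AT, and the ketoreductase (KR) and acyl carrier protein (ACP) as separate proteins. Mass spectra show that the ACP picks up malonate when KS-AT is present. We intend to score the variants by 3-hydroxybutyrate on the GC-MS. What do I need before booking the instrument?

I should test wild-type KS-AT with *E. coli* holo-ACP beside our own ACP before ranking anything. An excised carrier can load normally yet give no condensation product with an active KS, so all twelve variants could look dead. Changing linkers or incubation conditions may not help. The bacterial carrier naturally works as a separate protein, which might explain why it can succeed.

1. I will check phosphopantetheinylation of both carriers by mass spectrometry and match their holo concentrations.
2. I will verify KS priming and carrier loading, with a no-AT control for self-malonylation. If necessary, I will make acetyl-ACP and malonyl-ACP from apo-ACP, Sfp and the matching acyl-CoA.
3. Each 50 µL reaction will contain 100 µM ACP, 5 µM KS-AT, 5 µM KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH. The buffer is 50 mM phosphate, pH 7.5, with 1 mM DTT and 10% glycerol.
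4. After three hours at room temperature, I will release product with 0.35 M KOH at 65 °C for 20 minutes, acidify, extract with ethyl acetate, dry and silylate. A standard will identify the GC-MS peak.
5. Omitting KS-AT or adding cerulenin should suppress that peak. An active-site cysteine-to-alanine mutant will control for host synthases.

If only the bacterial carrier works, the KS is competent and I can compare variants using that carrier. If neither works, I have no verdict. I would check that the KR reduces each acetoacetyl-ACP, consider a tethered ACP, and try the intact synthase in case the KS fragment is at fault.

Evidence for this rescue is thin and qualitative, so my wild-type comparison has to decide. One condensation establishes neither native rate nor final pigment. Any shortlist will be provisional until we test it in the full-length enzyme.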